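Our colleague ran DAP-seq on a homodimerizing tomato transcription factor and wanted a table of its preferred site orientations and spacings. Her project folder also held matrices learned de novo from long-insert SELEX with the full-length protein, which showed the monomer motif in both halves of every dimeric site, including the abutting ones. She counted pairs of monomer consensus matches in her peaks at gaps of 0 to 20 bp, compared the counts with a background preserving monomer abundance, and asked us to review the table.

Her approach is appropriate for this protein. Pair counting becomes misleading when two subunits sit so close, usually at a gap of about 0–1 bp, that one prefers different bases from those it binds alone. A search for two consensus copies then passes over real sites, sometimes including the commonest dimeric one.

The SELEX matrices in her folder settle that question. They came from full-length protein, the inserts had room for a dimer, and de novo learning left each half free to differ. Both halves still matched the monomer, even where they touched. Her search therefore describes the sites this protein binds, and further motif discovery is unnecessary.

Her background is also the right one, because peaks rich in single sites contain many pairs by chance. For each direct, inverted and everted arrangement at each gap, she should report the observed count, the background count and their ratio. She can then rank the arrangements as planned, taking the usual care with ratios based on very few hits.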